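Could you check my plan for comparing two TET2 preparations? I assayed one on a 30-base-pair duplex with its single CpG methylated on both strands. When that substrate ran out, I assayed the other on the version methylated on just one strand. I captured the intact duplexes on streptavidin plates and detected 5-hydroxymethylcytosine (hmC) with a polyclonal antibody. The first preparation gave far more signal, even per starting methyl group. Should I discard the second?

Your substrates leave different bases opposite the new hmC: methylcytosine (mC) or hmC in the first, unmodified C in the second. An antibody can bind hmC/mC and hmC/hmC yet barely recognize hmC/C, so correcting for methyl groups cannot make these assays comparable. Keep both preparations and retest them on one substrate. Evidence for this bias is limited, so also titrate your antibody against matched hmC/C, hmC/mC and mC/mC duplexes. Stronger binding to hmC/mC than hmC/C, with mC/mC blank, shows partner dependence. A blank mC/mC control alone cannot exclude it.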